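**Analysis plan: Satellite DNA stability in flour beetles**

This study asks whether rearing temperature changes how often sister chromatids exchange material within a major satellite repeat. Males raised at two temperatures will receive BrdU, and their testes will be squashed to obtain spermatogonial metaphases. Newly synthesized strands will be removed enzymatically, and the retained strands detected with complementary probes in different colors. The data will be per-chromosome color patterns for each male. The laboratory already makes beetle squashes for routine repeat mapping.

**Fixation.** Valid scoring depends most on limiting acid exposure. The customary 45% acetic acid squash fixative can generate signal without BrdU after only 4–5 minutes, probably because acid breaks make both strands digestible. Exchanges could then be invented or missed. We will instead use 13% acetic acid/4% formaldehyde, mixed from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.

**Processing.** Solutions will contain 1 mM EDTA, apart from the exonuclease reaction and its preceding rinse.

1. We will establish a BrdU exposure covering one S phase in beetle spermatogonia.
2. Testes will swell for 5–10 minutes in 0.5% sodium citrate, then spend 4–5 minutes in the low-acid fixative.
3. Squashes will be frozen in liquid nitrogen, uncovered, dehydrated in ethanol and dried.
4. Rehydrated slides will receive RNase A (15 minutes, 37°C) and a 4% formaldehyde/PBS postfix before being dehydrated and dried again.
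5. Hoechst 33258 staining (0.5 µg/mL, 15 minutes) will precede irradiation (365 nm, 5,400 J/m²).
6. Exonuclease III (3 U/µL) will act for 15 minutes at 37°C.
7. Washed slides will sit in 50% formamide/2× SSC for 10 minutes at room temperature, then pass through cold ethanol.
8. Only the probes will be denatured. They will be chilled and hybridized for 16 hours at 37°C.

**Acceptance criteria.** This fixative derives from unquantified experience with fly testis rDNA and needs validation in beetles. Each batch will therefore include fully processed, BrdU-free males from both temperatures. Appreciable signal in these controls will halt scoring while we test lower acid concentrations for one giving blank controls and legible spreads. Labeled, unexchanged chromosomes must show the two probes on opposite sisters.

**Comparison.** A scorer blind to temperature will count exchanged and unexchanged chromosomes in accepted batches. We will compare exchange fractions with each male as one replicate.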